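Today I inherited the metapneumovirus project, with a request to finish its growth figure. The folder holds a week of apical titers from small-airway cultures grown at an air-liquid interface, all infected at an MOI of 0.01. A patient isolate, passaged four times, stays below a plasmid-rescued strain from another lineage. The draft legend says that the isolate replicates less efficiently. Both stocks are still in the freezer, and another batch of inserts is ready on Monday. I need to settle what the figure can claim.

I could get this picture from a slower strain, or from a normal strain whose stock gathered defective interfering particles over four passages. Matching infectious units would not match those particles. They compete with intact virus and can provoke interferon, and I cannot assume that 0.01 is dilute enough to escape them.

On Monday I will therefore give each virus at 0.001, 0.01 and 0.1, on three inserts apiece. I am fixing 0.001 as the primary comparison today. For a count of 250,000 cells, that means 250, 2,500 and 25,000 infectious units. If the smallest inoculum misses any insert, I will triple it for both viruses.

Then I will test whether the log-titer gap depends on dose, allowing for repeated washes. If the isolate trails at every dose while titers are rising, the legend stays. If it keeps up at 0.001 and flattens above that, I probably have a stock artifact. I would then check genomes per infectious unit and repeat the outer doses with an independent stock. Little evidence establishes 0.001 for this virus, so my own curves must justify it.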